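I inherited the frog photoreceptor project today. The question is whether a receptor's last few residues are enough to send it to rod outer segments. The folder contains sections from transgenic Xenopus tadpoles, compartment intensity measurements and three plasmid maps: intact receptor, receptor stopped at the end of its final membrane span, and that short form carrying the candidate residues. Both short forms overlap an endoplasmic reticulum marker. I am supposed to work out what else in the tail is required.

Before mapping larger domains, I should inspect the cut. If it removed the lysine or arginine that helps anchor the span, even a good motif could be stuck in the reticulum. I would then need two more plasmids, restoring that native residue alone and with the motif, to compare against the existing short forms. Escape only with both would point to the junction, whereas a long add-back would confound the possibilities. This behavior is known from just one receptor, so I'll test it here and leave sufficiency marked as undecided.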